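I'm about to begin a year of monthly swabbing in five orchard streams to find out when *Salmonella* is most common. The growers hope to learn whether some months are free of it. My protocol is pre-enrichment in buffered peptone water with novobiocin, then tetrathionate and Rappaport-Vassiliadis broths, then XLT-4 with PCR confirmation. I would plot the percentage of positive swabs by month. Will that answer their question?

Your plot could show a *Salmonella*-free season that is really a stretch of poor broth recovery. Both broths can fail, sometimes for months, on samples whose pre-enrichment holds culturable cells. From your first trip onward, plate every pre-enrichment directly on XLT-4 alongside the broth transfers, and check after 24 and 48 hours at 37°C. A confirmed isolate by any route counts, while "not detected" requires every route to be negative. This effect has not been widely tested, so draw your curve with and without the direct-only positives and see whether the dips survive.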